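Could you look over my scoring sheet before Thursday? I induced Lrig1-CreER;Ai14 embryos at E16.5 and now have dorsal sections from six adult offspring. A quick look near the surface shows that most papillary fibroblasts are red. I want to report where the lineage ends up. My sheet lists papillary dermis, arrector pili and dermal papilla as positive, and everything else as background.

Change the sheet, because your induction looks efficient. Add plentiful dermal sheath label, reticular fibroblasts and the odd Sca1+ cell in the fat to your expected positives. A pattern largely limited to arrector pili and dermal papilla belongs to sparse induction.

Set background using uninduced skin, or you will threshold away real cells. Then report the proportion of PDGFRα+ cells that are red in each compartment, mouse by mouse, retaining animals with deep label. There is no controlled dose series to consult, so let your counts establish the reticular level.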